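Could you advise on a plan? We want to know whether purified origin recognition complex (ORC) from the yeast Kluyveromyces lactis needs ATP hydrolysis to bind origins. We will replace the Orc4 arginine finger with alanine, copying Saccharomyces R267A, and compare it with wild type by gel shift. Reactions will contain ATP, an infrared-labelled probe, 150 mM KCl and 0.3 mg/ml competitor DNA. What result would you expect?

You are borrowing a mutation along with the assumption that it leaves everything else working. A protein's activities are built from overlapping parts, so one edit can spoil several, and the intended one takes all the blame. In the enzyme AMPK, for example, replacing a cysteine also removes a phosphate that stabilises a drug-binding pocket, for reasons still uncertain, so a functional enzyme can look unresponsive.

Your intended loss is hydrolysis, and the possible hidden one is ATP-dependent origin binding. I suspect you will see a weak shift, which would make hydrolysis look necessary even if it isn't.

In Saccharomyces, R267A seems normal in mild footprinting, yet under your conditions it lacks the roughly sevenfold stimulation that ATP gives wild type. Wild type with ATPγS binds about as well as with ATP, making it the better way to suppress hydrolysis. Your species needs its own check. Run both proteins with ATP, with ATPγS and without nucleotide, treating the last reactions with apyrase before adding ORC. If the mutant fails where wild type with ATPγS succeeds, don't attribute that failure to lost hydrolysis, and work with wild type and ATPγS.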